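When can a real effect leave a measurement untouched? In mice immunised with a protein densely coated in a small chemical group, B cells recognising that group overwhelm their competitors. Deleting a gene that restrains such dominance seems to do nothing, because dominance can scarcely rise further.

In yeast, the carrier Pex7 delivers proteins to compartments called peroxisomes. It is so plentiful that a transport mutant can look healthy until the carrier is made scarce. Both readouts are resting against a ceiling.

**Worked case**

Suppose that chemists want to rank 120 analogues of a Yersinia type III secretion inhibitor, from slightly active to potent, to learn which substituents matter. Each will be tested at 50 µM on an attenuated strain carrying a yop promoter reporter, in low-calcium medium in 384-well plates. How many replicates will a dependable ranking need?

Expression has a ceiling too, and leftover secretion can hold it there much as spare carrier sustains import. The feedback linking the two probably requires inhibition of around 70%, an approximate figure. Analogues that inhibit by 30–50% can thus tie with inactive ones, making useful substituents seem worthless.

Neither replication nor a lenient cutoff can be expected to separate them. Whereas coating density and carrier supply can be turned down, the remedy here is to change the readout. Assay all 120 analogues for secreted YopM–β-lactamase with nitrocefin. From absorbance at 490 nm, calculate inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), where the null is a non-secreting mutant, and account for cell density. Then use that assay's scatter to choose enough replicates to resolve about 30% inhibition.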